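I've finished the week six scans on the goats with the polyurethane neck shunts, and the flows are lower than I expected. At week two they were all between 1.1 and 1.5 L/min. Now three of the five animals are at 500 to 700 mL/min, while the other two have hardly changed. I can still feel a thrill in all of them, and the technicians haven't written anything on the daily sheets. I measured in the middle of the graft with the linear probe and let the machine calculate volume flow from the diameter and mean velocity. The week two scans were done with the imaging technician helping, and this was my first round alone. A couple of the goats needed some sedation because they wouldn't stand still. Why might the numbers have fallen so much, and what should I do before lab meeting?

My first suspicion is a measurement difference, given the change of operator and the sedation. However, week six is also a typical time for venous anastomotic stenosis, and a thrill doesn't exclude it.

Start by comparing the saved images. Flow depends on diameter squared, so measuring a 6 mm lumen as 5 mm loses about 30%. Check that both rounds used time-averaged mean velocity, since time-averaged maximum can be up to twice as high. Then see whether the sedated goats were the low ones, because xylazine in particular reduces cardiac output. That could explain two animals, but not all three.

Before lab meeting, rescan the three plus one unchanged goat with the technician, each measuring independently and without sedation if possible. A stand and some feed help. Use a straight segment, light pressure, an angle of 60 degrees or less and a gate spanning the lumen, and average three readings.

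Scan both anastomoses and the outflow jugular too. Visible narrowing with at least a doubling of peak velocity suggests real stenosis. If you find that, or flows remain low, tell the vet and PI, scan weekly and consider angiography. If any goat is shunted on both sides, narrowing of both jugulars can cause brain edema. That may not hold in every herd, so check both veins promptly and have the vet review bilateral narrowing that day, even if she seems bright. Facial swelling, dullness, head pressing, stumbling or a lost thrill needs an immediate call.

If you can't rescan in time, present the individual values as provisional, with operator and sedation marked.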